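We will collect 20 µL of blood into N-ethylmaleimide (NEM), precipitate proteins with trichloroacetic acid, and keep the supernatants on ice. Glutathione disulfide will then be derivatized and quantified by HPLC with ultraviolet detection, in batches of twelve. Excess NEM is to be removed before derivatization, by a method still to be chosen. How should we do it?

Any solvent extraction leaves residues that accompany the sample into the measurement, and such residues can depress a sensitive reaction. In sequencing library preparation, carryover from one step probably explains why the next enzyme cuts so poorly. Similarly, dichloromethane extraction roughly halves the rate of concentrated glutathione reductase cycling assays, probably through dissolved solvent, which is why octanol is preferred for them.

That loss requires an enzyme whose speed is the readout. This draft measures a chromatographic peak and uses no reductase, so the customary extraction is suitable.

1. In a fume hood, shake the supernatant with dichloromethane.
2. Spin and keep the upper, aqueous layer.
3. Repeat for your usual number of rounds.
4. Derivatize, inject, and quantify against your normal HPLC standards.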